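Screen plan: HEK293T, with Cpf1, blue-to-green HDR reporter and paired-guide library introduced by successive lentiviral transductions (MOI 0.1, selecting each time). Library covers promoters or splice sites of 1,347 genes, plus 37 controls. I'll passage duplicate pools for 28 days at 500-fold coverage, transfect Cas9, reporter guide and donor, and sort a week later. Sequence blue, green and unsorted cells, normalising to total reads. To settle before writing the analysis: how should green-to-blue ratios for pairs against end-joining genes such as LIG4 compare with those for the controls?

Once Cas9 cuts the reporter, repair pathways compete for the break. Donor-templated repair turns the cell green, mutagenic end joining usually turns it dark, and uncut or perfectly rejoined reporters stay blue. Disabling LIG4 leaves more breaks available for resection and templated repair. At MOI 0.1, roughly 95% of selected cells carry a single guide pair, and 28 days is ample for Cpf1 editing and protein turnover.

Could slower growth of end-joining mutants over those weeks hide the effect? They would have to become too rare to count, which is unlikely at 500-fold coverage because HEK293T cells tolerate LIG4 loss. Moderate depletion reduces a pair's green and blue counts alike, so it cancels in the ratio.

Effective pairs against LIG4 and similar genes, such as XRCC4, should therefore have higher green-to-blue ratios than the controls. Controls should sit near 1 after normalisation, and enrichment will vary with each pair's editing efficiency. I'll score log2(green/blue) relative to the control median in each duplicate, with positive scores marking genes that restrain HDR.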